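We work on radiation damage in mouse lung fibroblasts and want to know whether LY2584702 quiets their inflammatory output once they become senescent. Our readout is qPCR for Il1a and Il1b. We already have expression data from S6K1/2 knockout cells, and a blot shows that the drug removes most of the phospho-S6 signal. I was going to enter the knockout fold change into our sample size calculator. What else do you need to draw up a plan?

I would replace that fold change first, because it could leave you badly short of replicates. In human fibroblasts with RAS-induced senescence, this drug suppresses phospho-S6 yet barely lowers IL1A and IL1B, while depleting either kinase lowers cytokines with little change in phospho-S6. Your blot therefore establishes only that the compound is active.

The evidence is limited to one compound in one human model, so irradiated mouse cells need their own pilot. Divide several independently irradiated cultures between vehicle and drug, starting at 2 µM and refreshing every two days. Estimate the reduction r and the standard deviation s of the paired ΔCt differences. Until then, use 20% as a working assumption and accept that you may see nothing.

Calculate δ = −log2(1 − r), then allow 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. If s were 0.4, you would need 18 pairs, whereas expecting a halving would suggest five.

Run S6K1/2 depletion and 25 nM Torin1 as positive controls, and verify that LY2584702 preserves arrest and phospho-4EBP1.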